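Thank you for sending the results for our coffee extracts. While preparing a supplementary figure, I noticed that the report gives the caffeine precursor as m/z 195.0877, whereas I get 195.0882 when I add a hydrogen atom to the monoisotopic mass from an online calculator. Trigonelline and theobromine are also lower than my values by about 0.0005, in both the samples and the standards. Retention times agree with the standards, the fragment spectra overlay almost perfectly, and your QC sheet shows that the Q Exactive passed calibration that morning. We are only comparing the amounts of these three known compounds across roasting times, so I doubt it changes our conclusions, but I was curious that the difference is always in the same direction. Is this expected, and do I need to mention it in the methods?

Yes, this is expected, and the reported values are correct. The difference is the mass of one electron, about 0.00055 Da. You added a neutral hydrogen atom (1.007825 Da), whereas the positive ion forms by gaining a proton (1.007276 Da).

For caffeine, 194.08038 plus 1.00728 gives 195.0877 after rounding. The same calculation gives 138.0550 for trigonelline and 181.0720 for theobromine. Each ion carries one positive charge, so the offset always has the same size and direction.

Your roasting comparison is unaffected, and the methods need no explanation of it. Simply state that the compounds were detected as [M+H]+ ions and identified by matching retention times and fragment spectra to authentic standards, and use the report's values in your figure.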